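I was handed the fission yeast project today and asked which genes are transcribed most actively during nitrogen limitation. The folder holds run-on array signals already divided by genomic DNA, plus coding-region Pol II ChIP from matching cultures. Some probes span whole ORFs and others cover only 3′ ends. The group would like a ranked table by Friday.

Joining the probe classes won't be enough if run-on falls with length faster than ChIP, since that excess would inflate short genes. I'll z-score both log2 datasets over shared genes and fit lowess curves against ORF length within each probe class. From each run-on z-score I'll subtract the run-on curve's height above or below the ChIP curve, keeping its sign, then restore the run-on log2 standard deviation and mean. I'm trusting ChIP's trend and borrowing from one yeast platform, so I'll plot our curves first and skip correction if they agree.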